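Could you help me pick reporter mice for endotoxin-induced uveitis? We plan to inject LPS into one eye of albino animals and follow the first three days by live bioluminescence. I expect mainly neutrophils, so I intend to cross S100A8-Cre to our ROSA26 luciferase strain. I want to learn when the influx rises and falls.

Pilot that cross first. In albino mice with primed mycobacterial uveitis, it gives no dependable live contrast between eyes despite abundant neutrophils, while LysM-Cre gives a relative, broadly myeloid signal. Whether that carries over to LPS is unsettled.

Image several induced and PBS sham mice at baseline and your expected peak, confirming uveitis by optical coherence tomography. Calculate (injected eye flux − uninjected eye flux) / head fur flux. Keep S100A8-Cre only if this consistently exceeds baseline and sham values. Otherwise pilot LysM-Cre, and move to flow cytometry if both fail.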